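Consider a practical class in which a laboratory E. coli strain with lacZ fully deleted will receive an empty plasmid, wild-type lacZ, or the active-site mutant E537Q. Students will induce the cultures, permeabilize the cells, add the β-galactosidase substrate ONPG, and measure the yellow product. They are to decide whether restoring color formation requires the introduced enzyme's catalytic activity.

The controls needed follow from the path between protein and signal.

When the signal is a cell behavior, several paths are possible. The protein might act through its reaction or by binding something, and a substitution might damage both. One failed mutant then leaves the question open. For example, nuclease-dead RNase L R667A doesn't restore suppression of prostate cancer cell migration, while the seemingly inactive Y312A does. Although that is an isolated case, it gives reason to compare differently disabled mutants and a catalytic-domain deletion for such phenotypes.

Now trace the path in this class. The yellow substance is o-nitrophenol, released when ONPG is hydrolyzed. Absorbance above background therefore counts product made by the very reaction in question. A mutant that restored the color would, by that fact, be active. There is no room for an inactive variant to rescue, and the usual comparison is sufficient.

1. Grow and induce all three strains alike, and record OD600, because more cells supply more enzyme.

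2. Permeabilize a known volume, add ONPG, and time the reaction. Stop it with sodium carbonate while product is still accumulating linearly.

3. Spin out the debris so that it doesn't scatter light, and read A420 against a reagent blank.

4. Divide out the other quantities that increase the signal. Product scales with time, culture volume and cell density, so activity in Miller units is 1000 × A420 / (t × V × OD600), with t in minutes and V in milliliters.

5. Use the empty-plasmid strain to establish background, and check on a gel or blot that mutant and wild-type proteins are similarly abundant. An absent protein would also give no color.

The class should proceed with its three strains. If wild type turns the mixture yellow and a well-expressed E537Q stays near background, students should conclude that color formation requires β-galactosidase catalysis.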